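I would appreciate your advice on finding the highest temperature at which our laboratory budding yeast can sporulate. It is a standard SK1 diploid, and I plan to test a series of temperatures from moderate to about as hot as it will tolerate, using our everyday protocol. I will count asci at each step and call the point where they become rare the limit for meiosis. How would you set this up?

The everyday approach is to agitate cells in liquid acetate, but that can put your limit too low. Toward the hot end, an efficient strain like yours can drop below one sporulated cell in ten in liquid while most cells still sporulate on agar. Grow the diploid overnight in YPD instead, resuspend it in water, and spread three acetate plates per temperature. Count asci after ten days. Use this procedure for the whole series, including the coolest controls, so that only temperature varies, and read your limit from the plates.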